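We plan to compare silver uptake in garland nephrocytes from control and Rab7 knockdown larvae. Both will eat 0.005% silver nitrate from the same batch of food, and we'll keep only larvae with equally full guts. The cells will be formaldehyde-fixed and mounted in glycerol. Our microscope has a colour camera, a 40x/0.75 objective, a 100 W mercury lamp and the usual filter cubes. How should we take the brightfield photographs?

Unequal feeding is the obvious concern, but shared food and your gut check make a gross difference unlikely.

I would think harder about using a deposit's visibility to judge its amount. When a material changes colour under light, its appearance records its illumination as well as its quantity. A pale deposit can pass for an absent one, and a specimen that has had more light can seem to hold more.

Your silver inclusions may be merely yellowish, and easily lost against the bright background. You could then underestimate uptake in the controls, making them resemble the knockdown and hiding a real defect.

About 10 seconds of mercury light through the DAPI cube turns these inclusions permanently brown, probably by reducing silver compounds to metal. So expose every sample deliberately and equally, rather than shielding it from UV.

Warm up the lamp, then photograph a spare control before exposure and after cumulative doses of 5, 10, 20 and 40 seconds. Adopt the shortest time beyond which darkening stops, and fix the camera settings on a developed control. Cells from larvae raised without silver should show no brown granules after that dose.

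Find each cluster in brightfield, give the timed exposure through the 40x, and return to brightfield for a focus stack. Keep attenuation and the fluorescence field diaphragm constant, avoid overlapping exposures, and treat every cluster, including those that look empty.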